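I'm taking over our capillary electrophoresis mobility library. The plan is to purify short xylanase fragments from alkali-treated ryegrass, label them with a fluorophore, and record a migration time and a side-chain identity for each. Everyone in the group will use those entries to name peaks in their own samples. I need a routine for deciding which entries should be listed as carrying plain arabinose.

The obvious routine is to add GH62 arabinofuranosidase and file whatever doesn't move under "other side chain". That could plant errors in everyone's data. A GH62 is known to leave single α-1,3-arabinoses on consecutive xyloses in such fragments, even though it removes isolated ones. At least one GH51 removes them in either arrangement.

Each entry therefore needs three traces: untreated, GH62 and GH51, with the enzymes at 2 μM for 24 h at 21 °C.

The picture isn't consistent across labs, so my first sample will be a mix of two authentic decorated xylotetraoses, with one arabinose and two adjacent ones respectively. Both end up as xylotetraose, which means I must track the original peaks. If the pair alone survives GH62 and neither survives GH51, I can pencil in "crowded" for unknowns that move only with GH51. Otherwise the shifts say nothing dependable about spacing.

I'll release an entry to the group once its debranched product matches a linear standard and tandem mass spectrometry or NMR has placed its side chains.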